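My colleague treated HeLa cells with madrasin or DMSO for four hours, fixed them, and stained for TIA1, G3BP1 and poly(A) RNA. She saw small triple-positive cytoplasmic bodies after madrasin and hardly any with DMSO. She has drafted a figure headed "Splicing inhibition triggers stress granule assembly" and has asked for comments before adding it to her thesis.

The heading may have the biology backwards. Splicing inhibitors such as pladienolide B suppress canonical granules, probably by depleting cytoplasmic mRNA, and her unstressed cells could never show that loss. Madrasin bodies carry her three markers but lack eIF3b, eIF4B and RPS6, and have not been shown to arise from blocked splicing. For now, the heading should read "Madrasin induces puncta containing TIA1, G3BP1 and poly(A) RNA".

She should profile each additional marker beside arsenite controls, try cycloheximide (100 μg/ml, 30 minutes) and ISRIB pretreatment (5 μM, 3 hours), and blot for phosphorylated and total eIF2α. Missing markers, resistance to both drugs and unchanged phosphorylation would together warrant the name "stress-like granules".

The essential addition is to compare vehicle with pladienolide B (0.5 μM, 6 and 24 hours), each with and without a final 30 minutes of 0.25 mM arsenite. She should expect smaller granules early and very few later, though timing needs checking in her cells. Isoginkgetin, SF3B1 knockdown and a thapsigargin challenge would test whether the effect is general.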